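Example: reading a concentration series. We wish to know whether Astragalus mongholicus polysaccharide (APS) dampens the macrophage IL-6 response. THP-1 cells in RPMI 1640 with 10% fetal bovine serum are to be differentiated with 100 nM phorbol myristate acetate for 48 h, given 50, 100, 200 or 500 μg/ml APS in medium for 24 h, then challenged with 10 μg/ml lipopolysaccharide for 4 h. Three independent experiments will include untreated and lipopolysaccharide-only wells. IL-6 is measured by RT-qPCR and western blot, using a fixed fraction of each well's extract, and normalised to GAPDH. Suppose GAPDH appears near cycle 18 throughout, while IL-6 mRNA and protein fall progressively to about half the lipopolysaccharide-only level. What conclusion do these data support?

IL-6 falls as the APS concentration rises, and it does so in both mRNA and protein. Before calling that a dampened response, we should ask whether 24 h in as much as 500 μg/ml polysaccharide has simply killed or detached the cells, since toxicity would also increase with concentration.

The GAPDH values let us judge this. Because a fixed fraction of each well's extract is assayed, without adjusting to equal RNA input, the raw GAPDH cycle roughly tracks how many intact cells remained. Losing half the cells would delay it by about one cycle, and the delay would grow along the series. Instead, it stays near cycle 18 throughout. IL-6 is also expressed relative to GAPDH, so a small loss of cells would reduce both signals together and could not halve their ratio. Cell loss therefore does not explain the decline, and the steady GAPDH also shows that the ratio is not falling because the reference has risen.

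The lipopolysaccharide-only wells received the same differentiation and the same challenge, making them the right comparison for the effect of pretreatment. Agreement between RT-qPCR and western blot shows that the reduction in transcript carries through to the protein in the cells, and a graded trend over four concentrations in three independent experiments is hard to attribute to a stray well.

The data support the conclusion that pretreatment with this APS preparation dampens lipopolysaccharide-induced IL-6 expression in THP-1 macrophages in a concentration-dependent manner over 50–500 μg/ml, reducing both mRNA and protein to about half at the highest concentration.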